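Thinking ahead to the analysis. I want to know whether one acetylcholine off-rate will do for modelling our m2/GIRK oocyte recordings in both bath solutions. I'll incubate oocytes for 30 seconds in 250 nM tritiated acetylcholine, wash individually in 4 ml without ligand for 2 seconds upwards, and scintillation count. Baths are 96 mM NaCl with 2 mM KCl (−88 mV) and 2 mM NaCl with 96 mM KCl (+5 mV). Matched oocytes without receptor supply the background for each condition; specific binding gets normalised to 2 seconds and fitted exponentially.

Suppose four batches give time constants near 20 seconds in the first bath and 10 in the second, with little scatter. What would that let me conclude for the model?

Your time constants correspond to about 0.05 and 0.1 per second, so the question is whether anything besides the receptor could open that gap.

High potassium or depolarisation might change how the oocyte itself holds label. Roughly a microlitre of carried-over solution contains 250 fmol, against perhaps a few fmol bound specifically, so background matters. But the wash dilutes that carry-over to about 60 pM, and your receptor-free oocytes capture nonspecific retention in each bath. An artefact would have to occur only in expressing oocytes and be comparable to the specific signal in all four batches, which is unlikely. The ligand is no better a candidate, since acetylcholine is permanently charged and the two baths have the same ionic strength.

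Rebinding from the bulk wash is negligible, because 60 pM is hundreds of times below even a high-affinity dissociation constant of a few tens of nanomolar. Local recapture at the surface could lengthen both decays somewhat, but with the same handling it would not produce a twofold difference unless receptor binding already differed.

The timing also fits. You lose only about 10% and 18% of these populations in the first 2 seconds, and normalising there leaves an exponential's time constant unchanged. Any subsecond, low-affinity component will be missed, so the rates describe the slowly dissociating receptors.

You could conclude that one off-rate will not do for both conditions. Use about 0.05 per second for the sodium bath at −88 mV and 0.1 per second for the potassium bath at +5 mV, as effective dissociation rates. Voltage is the likeliest cause, although the ions change along with it. You would need to separate those two only to extend the rates to other pairings, such as the potassium bath clamped at a negative potential.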